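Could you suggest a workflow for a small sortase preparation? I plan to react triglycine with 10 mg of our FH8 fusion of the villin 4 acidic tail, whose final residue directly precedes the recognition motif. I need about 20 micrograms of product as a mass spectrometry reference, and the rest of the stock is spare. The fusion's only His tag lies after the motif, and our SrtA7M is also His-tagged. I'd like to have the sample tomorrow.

Your existing construct will do the job. This direct junction is slow, so expect substrate to remain at four hours. That matters when most of the protein must become product, in which case you would add a spacer before the motif. You need only about 0.2% of your input, however, and ligation removes the His tag, so the leftovers are easy to separate. Partial conversion is sufficient, whatever causes the slowness.

1. Mix 50 µM fusion with 10 µM SrtA7M and 10 mM triglycine in 20 mM PIPES pH 6.8 and 50 mM NaCl.
2. Leave it for about four hours at room temperature, then confirm product by intact mass.
3. Adjust the mixture to your usual nickel-binding conditions and pass it over enough resin to capture the unreacted fusion, enzyme and released tag.
4. Collect the product in the flow-through, and desalt it to remove triglycine.
5. Verify the final mass and concentration, and freeze aliquots.

Recloning would cost days to improve a yield that you don't need. Set up the reaction with the stock you have.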